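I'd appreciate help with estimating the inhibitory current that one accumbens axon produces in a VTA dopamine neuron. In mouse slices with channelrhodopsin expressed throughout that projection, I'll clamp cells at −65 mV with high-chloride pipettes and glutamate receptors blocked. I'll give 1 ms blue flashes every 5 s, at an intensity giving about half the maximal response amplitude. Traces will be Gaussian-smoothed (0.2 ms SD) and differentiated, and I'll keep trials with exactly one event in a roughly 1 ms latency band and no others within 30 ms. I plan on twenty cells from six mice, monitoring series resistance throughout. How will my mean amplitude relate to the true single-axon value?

The estimate depends on whether one detected event represents one axon. With channelrhodopsin throughout the projection, a half-maximal response reflects roughly half the available input. As rough figures, if the maximal current is 500 to 1,000 pA and one axon contributes 30 to 100 pA, each flash recruits around three to fifteen axons. Single-axon trials would be common only if the cell received very few inputs in total.

The selection rule would help if those axons released at clearly different times. However, a 1 ms flash drives them nearly together, with a latency spread of roughly a millisecond. The Gaussian filter has a width of about 0.5 ms at half height, and each current takes roughly 0.5 to 1 ms to rise, with dendritic filtering adding further blur. Several onsets within the band will therefore often merge into one derivative peak. The 30 ms exclusion removes stragglers and spontaneous events while retaining the most synchronous compound responses. Even five axons releasing independently with 50% probability would yield multiple contributions in about 84% of successful trials.

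Series resistance works in the opposite direction. A 300 pA current through 15 MΩ costs about 4.5 mV of a roughly 65 mV driving force, or 7%. Filtering adds some attenuation, but these losses are unlikely to offset severalfold summation, and they also affect real unitary currents.

The mean will most likely overestimate the single-axon amplitude, plausibly severalfold, and will track the chosen light intensity. Instead, reduce the intensity or spot size until most trials fail, and look for all-or-none responses whose amplitude stays constant over a small intensity range. With 80% failures and roughly Poisson recruitment, only about 11% of successes involve multiple axons. Report the mean of successes alongside the failure rate, and ideally confirm it with sparse opsin expression. Strontium-desynchronised release offers a useful lower bound, but it measures single quanta, of which one axon may release several.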